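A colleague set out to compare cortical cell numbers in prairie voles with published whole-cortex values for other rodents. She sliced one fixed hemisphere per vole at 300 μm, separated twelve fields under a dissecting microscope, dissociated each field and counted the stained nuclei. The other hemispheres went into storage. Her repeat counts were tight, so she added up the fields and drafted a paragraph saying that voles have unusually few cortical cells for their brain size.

The claim is premature, because her sums include any losses from slicing and handling, which cortex homogenized whole escapes. In mouse cortex, such processing can remove a quarter or more of the count even when nothing is washed and every visible fragment is collected. That could explain her entire finding. Tight repeats show only that she sampled each suspension consistently.

She should retrieve the stored hemispheres, remove each cortex whole and count it. The outer limits and the treatment of white matter must match the sliced side, or anatomical differences will pass for loss. For each vole, she should divide the intact total by the sum of its twelve fields, then multiply every field by that ratio before averaging. The paper should list raw counts and ratios, and show whether the ratios agree across animals.

The rough mouse factor of 1.4 belongs to 200 μm sections, so she should not borrow it. Her own correction will assume symmetric hemispheres and uniform proportional loss. The species comparison should rest on the intact totals, with matching anatomical definitions.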